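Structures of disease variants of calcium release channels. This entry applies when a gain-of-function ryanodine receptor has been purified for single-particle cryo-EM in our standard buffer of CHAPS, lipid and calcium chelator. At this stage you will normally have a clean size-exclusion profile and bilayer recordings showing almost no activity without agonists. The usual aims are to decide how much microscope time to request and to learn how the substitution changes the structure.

1. Treat the preparation as a possible activator. A channel that is silent in bilayers can be mostly open on the grid, probably because CHAPS favors opening and the mutation weakens the contacts that resist it. Wild type may stay closed, so its structure does not prove that the buffer is neutral. Added lipid is no guarantee, and nanodiscs may need fluorinated detergents for orientation problems, which also alter gating.

2. Make your forecast from mildly stimulated recordings. Compare variant and wild type with 2 mM ATP at 40 nM free calcium, because at rest both open too rarely to distinguish. If the variant is much more active, allow for an open majority.

3. Match the wild-type detergent, buffer, grid support and processing. Any of these can shift class fractions, so unmatched samples cannot isolate the mutation's effect.

4. Classify a pilot before requesting time. You need N/(p × f) micrographs, where N is the required particle count, p is usable particles per micrograph and f is the fraction in the rarest state you want. Request extra for the variant, which may resolve less well and may never give a usable closed class.

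5. Try calcium-free calmodulin if you need both states. It can bring out a minority class, for which a fifth to a quarter is a reasonable first guess. Test each genotype, since a regulator that activates wild type need not activate the variant.

6. Label classes by inner helices and gate radius, because an intermediate cytosolic shape can accompany an open pore. Compare like states to remove gating movements, and examine any small closed class, where differences may be largest.

7. Check that open fractions and stimulated activity rank the samples alike. Never report the fractions as physiological open probabilities.

This guidance rests on one mutation, and detergent is only the probable cause. Some variants stay closed, so let your own controls establish the bias.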